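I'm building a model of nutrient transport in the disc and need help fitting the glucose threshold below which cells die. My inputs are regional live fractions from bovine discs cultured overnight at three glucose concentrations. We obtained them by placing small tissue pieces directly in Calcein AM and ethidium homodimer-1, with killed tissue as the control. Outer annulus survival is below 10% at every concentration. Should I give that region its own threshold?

Hold off on fitting, because that threshold could simply describe dye access. Ethidium stains dead outer annulus cells even where calcein misses live ones, so tissue near 90% viability can appear almost entirely dead. A killed control passes regardless.

Repeat the cultures, adding an hour in 1 mg/mL Collagenase P at 37°C before staining. Run fresh live controls for each region and require upwards of about 85% from 100 × green/(green + red). Fit only the new fractions, and add a separate annulus threshold only if they still call for one.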